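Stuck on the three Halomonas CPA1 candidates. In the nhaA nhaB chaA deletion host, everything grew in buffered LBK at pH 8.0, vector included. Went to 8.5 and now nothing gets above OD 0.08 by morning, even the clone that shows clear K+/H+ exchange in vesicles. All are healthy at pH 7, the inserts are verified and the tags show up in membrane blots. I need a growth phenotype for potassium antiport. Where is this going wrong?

Probably the 87 mM KCl in LBK is helping the host grow at 8.0, while 8.5 can exceed what an active antiporter rescues. Omit the KCl and stay at 8.0, where the broth's own potassium can be enough for rescue.

1. Use 1% tryptone, 0.5% yeast extract and 100 mM HEPES-Tris. Avoid KOH, and also sodium, which becomes very toxic to this host at high pH.
2. Preculture without KCl at pH 7, start washed cells at OD 0.02, score at 24 hours and follow to 48, since one morning reading misses early differences and late rescue.
3. Test all three candidates once your vesicle-positive clone grows while vector and a sodium-only antiporter fail. All should grow at pH 7.

Broth batches vary and some transporters may need more potassium, so if nothing separates, test pH 7.5, 8.0 and 8.25 against 0, 0.1, 0.2, 0.4 and 0.6 M KCl, with an iso-osmotic sorbitol control. Failing that, reduce expression and compare spot dilutions on plates.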